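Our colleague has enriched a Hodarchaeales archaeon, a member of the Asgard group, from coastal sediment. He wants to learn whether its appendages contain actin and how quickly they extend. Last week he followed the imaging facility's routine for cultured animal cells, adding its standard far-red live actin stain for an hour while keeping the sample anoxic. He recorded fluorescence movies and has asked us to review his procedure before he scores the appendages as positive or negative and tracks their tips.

These movies cannot settle either question alone. A dark appendage might simply have failed to stain, because performance in animal cells does not predict labelling in Asgard archaea. In Ca. Lokiarchaeum ossiferum, SiR-actin and FastAct_X are barely visible, while their relative, original FastAct, labels bodies and moving protrusions. A bright appendage may also be slowed, since FastAct roughly halves protrusion growth there. The ranking comes from one species and the slowdown is loosely estimated, so he should check both as follows.

1. Start with original SPY650-FastAct, without the X suffix. Try alternatives in parallel if material allows.
2. Use a late exponential or stationary culture exceeding a million target cells per millilitre and 20% relative abundance. Reserve an unstained portion.
3. Add stock directly at 1:1,000, then load and seal glass chambers anaerobically. Omit poly-L-lysine, which hampers protrusions and migration.
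4. Wait at least three hours, as shorter staining is unvalidated.
5. Record under anoxic gas, starting near 22 °C, with 640 nm excitation every 10–30 seconds. Use 50 ms LED exposures or the weakest confocal power that reveals appendages. Settle on the lowest probe concentration that shows appendages still moving.
6. Verify that unstained cells, and bacteria in the stained sample, are dark.
7. Treat separate aliquots with swinholide A. Going by Lokiarchaeum, about 50 ng/ml should halt extension and migration, and 100–250 ng/ml should weaken fluorescence without erasing it. Cytochalasin B does little in that species and is a poor control.
8. Film the unstained portion by phase contrast or differential interference contrast. Align all movies on cell bodies, draw kymographs along appendages, and divide length change by time.

He should then describe actin location from the labelled cells, quote native speed from the unlabelled ones, and give the stained-to-unstained ratio as the probe's effect.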